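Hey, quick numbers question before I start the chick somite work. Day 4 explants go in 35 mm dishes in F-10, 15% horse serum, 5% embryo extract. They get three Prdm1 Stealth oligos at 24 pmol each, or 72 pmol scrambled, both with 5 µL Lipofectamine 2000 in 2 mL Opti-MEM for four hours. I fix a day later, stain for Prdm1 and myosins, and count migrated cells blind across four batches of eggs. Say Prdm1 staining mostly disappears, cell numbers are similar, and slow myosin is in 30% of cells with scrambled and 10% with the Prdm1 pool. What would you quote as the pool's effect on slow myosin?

First we add up what each dish receives. Three oligos at 24 pmol make 72 pmol, the same as the scrambled control, so both arms see about 36 nM RNA with the same lipid, volume and exposure time. General transfection stress should therefore largely cancel, as should the effects of serum and embryo extract.

What doesn't cancel is sequence. The pool has its own off-target matches, which a scrambled oligo cannot mimic. To explain the result, these would have to remove most of the slow myosin staining while leaving cell numbers intact. With chemically modified oligos at 12 nM each and clear loss of Prdm1, that is the less likely explanation. It also bears only on whether we credit Prdm1, since an off-target action would still be an effect of the pool.

Then we look at the denominator. We count only migrated cells, so the pool could change who gets counted by killing slow cells or holding them in the explant. Selective loss alone would require about 22 of every 30 slow cells to vanish, reducing the total by roughly 22%. Similar cell numbers argue against that, unless other cells happened to replace them. We could also have fewer cells differentiating at all, which would change the interpretation but not the measured drop. The myosin stains let us check this by expressing slow cells as a share of all myosin-positive cells.

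I would quote a fall from 30% to 10% in slow-myosin-positive migrated cells, which is 20 percentage points, or a two-thirds reduction relative to scrambled, one day after transfection. We would attach the interval from the four egg batches and describe it as a change in the proportion of positive cells, since we haven't measured myosin per cell.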